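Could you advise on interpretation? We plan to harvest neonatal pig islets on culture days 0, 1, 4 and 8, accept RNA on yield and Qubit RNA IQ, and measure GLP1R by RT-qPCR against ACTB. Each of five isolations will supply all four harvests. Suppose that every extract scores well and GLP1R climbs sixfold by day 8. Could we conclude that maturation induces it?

Variation between piglets is the obvious objection, but following each isolation through every harvest takes care of that.

I am more concerned that the condition of your material may change along the very axis you are studying, with only an indirect score to tell you. If such a score responds to something that damaged material still has, good and bad samples look alike, and the difference between them gets credited to biology.

Fresh islet preparations carry acinar cells, which largely disappear by day 3. Probably because of their RNase, you should expect an electrophoretic RNA integrity number (RIN) near 2 on day 0 and a variable 3 on day 1. Broken templates amplify late, so your baseline could be falsely low, and improving RNA would resemble induction. ACTB may not cancel this, since transcripts decay unequally.

You could not yet draw that conclusion. IQ can rate badly degraded islet RNA as acceptable, perhaps because ribosomal fragments keep enough structure to bind its dye. The evidence is limited, but presume days 0 and 1 degraded until electrophoresis shows otherwise.

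Run all extracts on a Bioanalyzer before making cDNA. Require similar RIN across days, preferably 7 or more, and exclude those below 5. Check that cutoff by plotting raw ACTB Ct against RIN at equal input. If both early harvests fail, begin the comparison at day 4, claim only the change that remains, and report RIN and exclusions for each day.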